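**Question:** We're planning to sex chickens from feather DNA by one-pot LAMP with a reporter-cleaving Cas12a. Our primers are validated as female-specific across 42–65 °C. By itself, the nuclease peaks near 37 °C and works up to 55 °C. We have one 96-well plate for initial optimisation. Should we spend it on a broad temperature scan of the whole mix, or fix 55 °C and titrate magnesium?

**Best answer:** Most people would ask about false positives from males, but your primer validation covers that for now.

Fixing the temperature assumes that a two-part system should run as hard as its weaker part can stand in isolation. Yet tolerance can shrink in company. And if the weaker part produces signal catalytically, driving its partner to high output may be unnecessary anyway.

Your Cas12a would be at its limit while surrounded by primers, polymerase and accumulating DNA. SfaTnpB, another moderately heat-tolerant nuclease, is active alone at 55 °C but gives nothing there in one-pot LAMP. The mechanism is uncertain and your enzyme may differ, but you risk a whole magnesium series in which hens read as males.

Take the scan, and make 55 °C its top. These nucleases can respond to less amplicon than a gel displays, so your best setting may be below the textbook LAMP range too. Cover 42–55 °C at roughly 2 °C intervals, using about 1,000 copies and a blank at each, and compare reporter signals. Use spare wells to see whether primers or polymerase inhibit cleavage of heat-inactivated amplicon. Dilute them if they do, then let a template dilution series decide among the cooler temperatures.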